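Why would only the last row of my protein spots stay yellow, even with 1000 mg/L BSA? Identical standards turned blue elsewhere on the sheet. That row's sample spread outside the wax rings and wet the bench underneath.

The leak is the likeliest explanation. Sample that escapes the rings carries protein, and often dye and buffer, away from the test zone, so too little remains to turn blue. Since the same standards worked elsewhere, your BSA and reagent are probably fine.

Most likely the wax in that row did not melt through the full thickness of the paper, which happens easily at the edge of a hotplate or where a sheet curls. Turn the sheet over and compare the rings: they should be continuous and equally dark on the back. Put coloured water in any unused rings from that row, or at the same position on another sheet, and see whether it escapes. For the next batch, heat at about 120 to 150 °C for one to two minutes, holding the sheet flat and keeping all rings well inside the heated area. If the printed lines have gaps, make them thicker, around 1 mm.

Contact with the bench can also draw liquid through a sound ring, particularly if the surface is already wet. Seal the back with clear packing tape after heating and cooling, or support the sheet by its edges. If the rings hold coloured water when raised, check whether that row received too much sample. Around 3 to 5 µL suits a 5 mm zone.

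If the leak is fixed but the row still stays yellow, look at reagent application. An ethanolic dye solution can cross wax, leaving little indicator inside the ring, so apply it in portions of 1 µL or less and dry between them. Paler yellow spots before adding sample are the giveaway.

Discard that row's readings and repeat it on a fresh, backed sheet with a blank and the 1000 mg/L standard in both the first and last rows. If the barriers remain unreliable, punched discs stuck on tape avoid the wax altogether.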